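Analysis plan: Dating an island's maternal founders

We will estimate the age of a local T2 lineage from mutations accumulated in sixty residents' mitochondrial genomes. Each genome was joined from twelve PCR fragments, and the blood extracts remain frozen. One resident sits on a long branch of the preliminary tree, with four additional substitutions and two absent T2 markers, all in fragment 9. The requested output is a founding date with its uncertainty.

All six changes lie within a single PCR product. In a molecule that does not recombine, this suggests material from two people, which could inflate the date or place a non-T2 resident in the founder group. Dating will therefore wait for these checks.

We will seek a second lineage explaining both the gains and the losses, including among our other samples, and compare the switch points with fragment boundaries.

From the frozen extract, we will then re-amplify fragment 9 with its overlaps and at least one other fragment that separates the lineages. Confirming fragment 9 alone would leave T2 membership untested, because the eleven agreeing fragments could be the misplaced ones. That outcome is less common, and its frequency is poorly known.

Each product will be classified independently. If both support T2 and the anomalies vanish, fragment 9 will be replaced whole. If fragment 9 holds and the other changes, we will resequence the genome and reassess its inclusion. The changes will count toward the date only if both sides reproduce and fit one lineage. Persistent disagreement will prompt tests for contamination and nuclear copies. We will check overlaps and possible donors before rebuilding the tree.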